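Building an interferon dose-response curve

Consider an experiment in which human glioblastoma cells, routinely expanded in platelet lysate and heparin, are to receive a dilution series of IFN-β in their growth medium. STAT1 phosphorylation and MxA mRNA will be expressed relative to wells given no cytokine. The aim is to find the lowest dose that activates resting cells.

A well without added cytokine is not necessarily at rest. The glioblastoma line DBTRG-05MG phosphorylates more STAT1, STAT2 and IRF3 in platelet lysate with heparin than in 10% fetal bovine serum (FBS), even when lysate is reduced to 2.5%. The likeliest explanation is an interferon response to the lysate, though heparin or missing serum may play a part. Other lines and lysates should be checked for the same behaviour.

Scaling to the zero-dose well erases this elevation from the graph. Small responses might then be obscured, or priming might exaggerate them.

Prepare the whole series, including zero, in 10% FBS without lysate or heparin. For stock expanded in lysate, first measure unstimulated phospho-STAT1 and IFN-β and MxA mRNA in triplicate at 24 and 48 hours. Compare the usual medium, FBS, and FBS with 2 U/mL heparin, adding interferon-treated positive controls. Express all values relative to FBS cultures never exposed to lysate.

An elevated stock is worth retesting after two or three FBS passages. If it stays elevated, build the curve with unexposed stock.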